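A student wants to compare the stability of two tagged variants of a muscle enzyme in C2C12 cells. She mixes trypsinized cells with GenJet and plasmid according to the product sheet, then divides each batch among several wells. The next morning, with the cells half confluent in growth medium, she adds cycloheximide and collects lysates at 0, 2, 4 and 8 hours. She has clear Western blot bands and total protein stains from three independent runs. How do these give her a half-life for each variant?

Begin with what produces a band. Within the detector's linear range, its intensity is proportional to the amount of lysate loaded, the fraction of cells expressing the plasmid, and the amount of tagged protein in each of those cells.

Next, ask whether delivery has compromised the cells being studied. GenJet transfection in suspension impairs later fusion of C2C12 cells, so a culture intended to become myotubes gives few of them and little protein. Such cultures should be transfected while attached. Here, the chase begins the next morning in half-confluent cells in growth medium. Nothing in the signal depends on fusion, so the product sheet's procedure is suitable and the ordinary derivation applies.

1. Subtract local background from each band and divide by the lane's total protein signal. This removes loading differences and gives a corrected signal, S(t).

2. Divide by the starting value from the same batch to get R(t) = S(t)/S(0). Because those wells share one transfection, the expressing fraction cancels.

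3. Cycloheximide blocks new protein synthesis. If each remaining molecule has a constant chance of degradation per unit time, then dR/dt = −kR, where k is the decay constant.

4. Integrating from R(0) = 1 gives R(t) = exp(−kt). A plot of ln R against time should therefore be straight, with slope −k. Fit this line separately for each variant in each run.

5. Setting R to one half gives the half-life, ln(2)/k.

6. Compare the variants within each run, and report the half-lives and their ratio with uncertainty across the three runs.

7. Inspect the plots for curvature, which would argue against a single decay rate. If a band barely fades, report a half-life longer than eight hours instead of extrapolating.

The resulting values describe enzyme turnover in undifferentiated myoblasts.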